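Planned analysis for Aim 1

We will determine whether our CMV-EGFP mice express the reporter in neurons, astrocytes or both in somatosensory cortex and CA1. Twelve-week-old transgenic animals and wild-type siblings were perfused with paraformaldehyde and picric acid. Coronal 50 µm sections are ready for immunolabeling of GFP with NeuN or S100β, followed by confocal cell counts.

Fixation can leave GFP-expressing astrocytes faint despite bright neurons, falsely suggesting neuronal preference. Before blocking, we will therefore heat alternate sections (80°C, 15 minutes, 0.1 M Tris at pH 8.0, 50 mM glycine), then stain and image them identically to their unheated neighbors. We will compare the GFP-positive fraction of S100β cells, using thresholds from similarly treated wild-type tissue. Evidence for heating is limited, so we will adopt it only if that fraction rises while wild types remain blank. Astrocytes will not be declared negative before this comparison.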